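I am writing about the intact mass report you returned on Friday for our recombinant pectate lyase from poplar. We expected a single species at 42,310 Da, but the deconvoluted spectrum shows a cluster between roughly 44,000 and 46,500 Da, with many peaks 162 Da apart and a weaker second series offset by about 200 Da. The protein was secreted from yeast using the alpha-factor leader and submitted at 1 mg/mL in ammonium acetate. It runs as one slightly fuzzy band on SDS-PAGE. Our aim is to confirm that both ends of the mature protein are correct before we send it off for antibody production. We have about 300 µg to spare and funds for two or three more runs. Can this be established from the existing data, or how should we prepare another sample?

The existing data cannot confirm the ends, so I would deglycosylate a fresh sample and use one run for intact mass and one for peptide mapping.

The 162 Da ladder indicates yeast mannosylation, which also explains the fuzzy band. The second series may reflect incomplete removal of the leader's spacer, a common problem that adds 200.2 Da per dipeptide repeat to the N-terminus. An extra N-acetylhexosamine would add 203.2 Da, so check the exact offset and whether your construct includes that spacer.

Denature and reduce about 100 µg, then treat it with PNGase F overnight at 37 °C, near pH 7.5 to 8. Use an MS-compatible formulation, since the SDS and NP-40 in standard kits spoil the spectrum. Avoid Endo H, which leaves 203 Da at each site and would confuse the assignment. Check 2 µg on a gel beside untreated protein for a sharper, lower band, then desalt and submit about 20 µg. Expect your calculated mass plus 0.98 Da per formerly occupied site, making sure that 42,310 refers to the reduced mature protein with any tag. Peaks a further 200 or 400 Da higher would indicate retained spacer.

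Use another 20 µg for LC-MS/MS, which identifies the ends directly. Choose a protease predicted to give terminal peptides of about 7 to 25 residues, and request a semi-specific search that includes the leader, so that extensions and truncations are both found.

Keep the third run in reserve. A persistent 162 Da ladder would suggest O-linked mannose, which jack bean alpha-mannosidase can trim, while a missing terminal peptide calls for a second protease. Edman sequencing is a good alternative for the N-terminus.

A few spacer residues rarely matter for immunisation, but yeast glycans can elicit antibodies of their own. Consider immunising with deglycosylated protein, or affinity purifying the serum against protein made in E. coli.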